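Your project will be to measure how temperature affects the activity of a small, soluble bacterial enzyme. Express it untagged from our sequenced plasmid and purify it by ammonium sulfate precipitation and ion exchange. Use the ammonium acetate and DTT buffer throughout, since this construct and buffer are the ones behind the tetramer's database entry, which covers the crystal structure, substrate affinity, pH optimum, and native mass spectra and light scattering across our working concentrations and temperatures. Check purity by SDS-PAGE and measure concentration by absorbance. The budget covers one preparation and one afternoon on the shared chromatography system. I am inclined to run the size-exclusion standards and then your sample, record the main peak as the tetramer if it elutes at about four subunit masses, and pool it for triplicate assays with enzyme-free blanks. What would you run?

Size exclusion reports hydrodynamic size, so an elongated dimer or a protein that interacts with the resin could give me a misleading apparent mass. That would matter if I were assigning the oligomeric state from scratch. Here, the crystal structure, native mass spectra and light scattering already describe this construct in this buffer, and the last two do not rely on column standards. My column only has to show that my preparation behaves like a known tetramer.

Could it fall apart on dilution or warming, so that I mistake dissociation for an effect on catalysis? The solution measurements span our working concentrations and temperatures, which makes that unlikely. There is no tag to disturb assembly, and the plasmid is sequenced. A host protein could elute at the same position, but after precipitation and ion exchange it is unlikely to dominate, and a substantial contaminant should show on the gel.

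The assay has a few ordinary weaknesses. Substrate may break down faster when warm, which the enzyme-free blanks will capture. Oxidized DTT absorbs in the ultraviolet, but a matched buffer blank handles that, and a small concentration error would scale every rate equally. Ammonium acetate can shift in pH with temperature, so my curve will describe activity in this particular buffer, with the known pH optimum helping me interpret it. Triplicates from one preparation measure assay precision only, which is enough for this project. None of these points justifies spending our single afternoon on further characterization.

I will run the standards and then my sample, as proposed. If the main peak elutes at about four subunit masses, I will record it as the tetramer, pool it, check purity and concentration, and go straight to the triplicate assays with their blanks.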